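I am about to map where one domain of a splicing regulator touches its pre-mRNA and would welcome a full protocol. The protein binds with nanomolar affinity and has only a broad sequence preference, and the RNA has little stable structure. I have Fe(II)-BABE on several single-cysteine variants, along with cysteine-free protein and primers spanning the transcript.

A quick map made in buffer alone could mistake incidental binding for real contacts, or lose them in background, because exposed RNA offers your protein many weak sites. Dilute nuclear extract can clarify the map despite scavenging radicals, probably because its proteins fill those sites.

1. Choose a substrate with few binding sites, since multiple registers may leave few strong cuts. Confirm that your variants still regulate splicing.
2. Heat the RNA briefly to 95°C and snap cool. Prepare reactions of about 33 µL with 0.1 µM RNA, 20 mM HEPES-KOH (pH 7.4), 100 mM KCl and 2.5 mM MgCl₂.
3. Make the key addition, splicing-competent nuclear extract at 9% (v/v). Supply 1 mM ATP and 20 mM creatine phosphate, although their necessity is untested. Do not substitute reticulocyte lysate, whose catalase destroys peroxide.
4. Try conjugate at 0.9 and 1.2 µM. This roughly tenfold excess suits a dissociation constant around 10 nM, and a dose that saturates pure RNA may be too little. Set up mock-conjugated cysteine-free protein identically.
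5. Hold at 30°C for 30–45 minutes, then on ice for 5–10.
6. Bring fresh ascorbic acid to 5 mM and H₂O₂ to 0.025%, and leave on ice for 10 minutes.
7. Add an equal volume of 0.3 M sodium acetate, 2% SDS and 30% glycerol. Isolate the RNA and perform primer extension.
8. Equalize lanes using invariant background bands and divide each band by its control counterpart. A ratio of 2 or above is strong, while 1.2–2 is weak and needs repeating.
9. Verify that mutating the domain's binding surface or its RNA site abolishes the cuts. A confirmed contact still need not be required for regulation.

These amounts are starting points resting on slim, qualitative evidence. Titrate your conjugate in both the presence and absence of extract, and continue with whatever gives the largest reproducible ratios.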